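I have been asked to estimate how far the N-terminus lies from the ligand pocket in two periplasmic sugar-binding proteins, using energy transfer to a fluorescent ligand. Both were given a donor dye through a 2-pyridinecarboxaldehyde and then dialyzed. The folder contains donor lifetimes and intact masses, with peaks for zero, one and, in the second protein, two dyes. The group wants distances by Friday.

A distance means little until I know where the donor sits. These reagents can attach persistently away from both the terminus and lysine, though how often is unknown. Two dyes surviving dialysis make me doubt the one-dye peak too, because the terminal dye might be the one that fell off. I will map that species by digestion and tandem mass spectrometry. The first protein cannot vouch for the second, so before relabeling I will screen several reagents on each, choosing whichever leaves the most single, terminal dye at measurement time.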